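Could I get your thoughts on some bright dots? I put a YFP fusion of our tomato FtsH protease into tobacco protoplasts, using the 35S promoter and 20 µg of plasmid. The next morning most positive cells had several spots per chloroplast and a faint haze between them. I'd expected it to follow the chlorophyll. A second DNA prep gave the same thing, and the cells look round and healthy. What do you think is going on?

My best bet is aggregation from overexpression. FtsH assembles into hexamers, and 20 µg of a 35S construct could swamp membrane insertion or its partner subunits. The haze may be properly inserted protein.

- Try 2, 5 and 10 µg, topped up with empty vector, and image at 8 and 16 hours. If dim, early cells follow chlorophyll, use those conditions or a weaker promoter.
- If the cells spent the night in darkness, compare a plate kept under growth lights. Darkness can stall thylakoid delivery, though that may not apply to FtsH.
- If dots persist, switch to monomeric YFP (A206K), since ordinary YFP can encourage clustering.
- Some patchiness could be real, as thylakoid FtsH favours unstacked membranes and grana margins. Check whether the dots border the bright grana.

If it stays unclear, solubilize thylakoids in 1% dodecyl maltoside, spin and blot for YFP. Aggregates should mostly pellet, and you'll also spot any cleaved tag.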